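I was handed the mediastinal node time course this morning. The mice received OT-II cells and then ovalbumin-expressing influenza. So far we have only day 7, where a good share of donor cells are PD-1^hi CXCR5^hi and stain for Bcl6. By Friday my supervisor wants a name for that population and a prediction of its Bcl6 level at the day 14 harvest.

I am tempted to say GC-Tfh, with Bcl6 fading after priming. But germinal centers (GCs) only start after day 7, and dendritic cells induce just an intermediate level. The highest level comes later and needs B cells. Would memory precursors drag the average down? They should not do so by much, since they mostly sit outside the high gate.

So I will call these cells pre-GC and predict a large rise within the same gate by day 14.

To test that, I need Bcl6 mean fluorescence intensities, because percent positive would conceal the change. I will fix CXCR5-negative, intermediate and high gates on CD44^hi donor cells and calculate (high − naive) / (intermediate − naive), keeping the raw values alongside. It should be near 1 now and well above 1 later.

I also need GC B cell counts and sections showing GL7+ IgD-negative areas. The GC-Tfh name must wait for both GCs and Bcl6 clearly above intermediate. Other groups' results are mixed, so I will treat this cohort as a pilot and measure the fold change myself.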